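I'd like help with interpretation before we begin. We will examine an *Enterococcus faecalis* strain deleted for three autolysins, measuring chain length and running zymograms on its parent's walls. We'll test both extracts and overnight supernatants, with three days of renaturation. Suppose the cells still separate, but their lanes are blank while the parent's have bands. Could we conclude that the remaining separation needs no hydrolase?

You would be inferring that a process is absent because one of its larger consequences is absent. Partial effects disappear in such tests. A compound can reduce the load of *Theileria*, a parasite that drives white cells to multiply, without slowing those cells, possibly because enough parasites remain.

In your gel, enough bonds may remain. Clearing requires wall to be lost, and a well cross-linked wall probably stays put despite some cleavage. You could end up crediting mechanical forces with an enzyme's work.

You could report only that no activity was detected on parental walls. This species has a muramidase that goes unseen on them yet produces a band on autoclaved cells with reduced cross-linking. Repeat the assay on Δ*ponA* Δ*pbpF* Δ*pbpZ* cells from your own background, because another strain's walls may be harder to digest. Collect them in exponential phase and cast them at about 0.2% weight/volume, with matched parental gels. Test both untreated and trichloroacetic acid-stripped cells, as polymer removal aids certain enzymes but abolishes this one's activity in suspension. If those lanes are also blank, still write "not detected", since some enzymes never refold.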